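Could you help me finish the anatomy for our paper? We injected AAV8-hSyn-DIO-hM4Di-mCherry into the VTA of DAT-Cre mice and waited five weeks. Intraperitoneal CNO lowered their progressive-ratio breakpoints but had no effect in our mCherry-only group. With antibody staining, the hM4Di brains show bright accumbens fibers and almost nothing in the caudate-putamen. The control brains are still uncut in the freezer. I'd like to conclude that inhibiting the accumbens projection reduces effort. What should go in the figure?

Written now, that conclusion could make your manipulation look more selective than it was. Your stain shows little detectable receptor in the caudate-putamen, but the transduced neurons may still send axons there. The fusion can label less territory than unfused mCherry, even with amplification and similar midbrain expression. Because systemic CNO acts at cell bodies, output through unseen axons can fall too.

The most valuable thing you can do is cut those control brains.

1. Check that the controls had comparable serotype, promoter, titer, volume, coordinates and expression time. If they did not, prepare matched animals or co-express a distinguishable cell-filling reporter with the receptor.
2. Compare the labeled cell bodies. Look especially for spread into the substantia nigra, which supplies the dorsal striatum.
3. Stain matched striatal levels together, image them identically, and show them side by side. If unfused mCherry extends dorsally, describe that territory as potentially affected, although this does not prove it was inhibited. If both maps favor the accumbens to a similar degree, you can claim preferential targeting.
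4. To assign the effort effect to accumbens-projecting neurons, put a retrograde Cre-dependent Flp vector in the accumbens and a Flp-dependent hM4Di vector in the VTA, then repeat the task. Their collaterals will still be exposed.
5. If you want to call the caudate-putamen spared, measure dopamine release there with and without CNO.

The evidence for this mismatch is qualitative and between animals, so there is no correction factor for your images. Trafficking is the likely cause, though expression level and injection variability may contribute.

Until the controls are ready, avoid "predominantly" and write: "Receptor staining was strong in accumbens fibers and weak in the caudate-putamen. As this stain may miss axons and CNO was given systemically, output to both regions may have been reduced."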